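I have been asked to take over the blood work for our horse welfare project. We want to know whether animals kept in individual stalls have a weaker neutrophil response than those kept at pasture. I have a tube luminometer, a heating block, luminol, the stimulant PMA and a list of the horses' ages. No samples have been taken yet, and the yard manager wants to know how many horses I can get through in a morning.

The timetable depends on how long each sample takes to reach its maximum. Half an hour sounds ample if I go by pigs or deer, which peak at 10–15 minutes. Horse whole blood, however, peaks at around 50–60 minutes with roughly 0.9 µM PMA at 37.5 °C. Stopping at 30 would understate both the peak and the total, and I could not tell a late response from a small one. I must allow at least 90 minutes per sample and stagger the horses.

My order of work will be as follows.

1. I will get a neutrophil count from every draw and start the reaction within half an hour of bleeding.
2. Each tube gets 90 µl of 10⁻⁴ M luminol, 10 µl of heparinized blood and 10 µl of 10⁻⁵ M PMA. A partner tube gets buffer in place of PMA.
3. Both stay dark at 37.5 °C, and I read them at 5-minute intervals through minute 90 or beyond.
4. Before promising a schedule, I will try a few horses and plot their curves. The expected timing has little evidence behind it, especially in healthy animals, so I need to see a decline myself. A maximum near the end means a longer run. A different temperature or PMA concentration means checking again.
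5. I will divide the readings by the neutrophil count, since more cells give more light.
6. My primary analysis, fixed now, is a mixed model of housing, time and their interaction, with a random intercept for each horse and autoregressive errors. AIC will decide whether age belongs in it.
7. I will add peak height and curve area as secondary summaries, remembering that they say much the same thing.

Even if the stalled horses respond less, I should be cautious about calling that stress, because the connection is still preliminary in horses.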